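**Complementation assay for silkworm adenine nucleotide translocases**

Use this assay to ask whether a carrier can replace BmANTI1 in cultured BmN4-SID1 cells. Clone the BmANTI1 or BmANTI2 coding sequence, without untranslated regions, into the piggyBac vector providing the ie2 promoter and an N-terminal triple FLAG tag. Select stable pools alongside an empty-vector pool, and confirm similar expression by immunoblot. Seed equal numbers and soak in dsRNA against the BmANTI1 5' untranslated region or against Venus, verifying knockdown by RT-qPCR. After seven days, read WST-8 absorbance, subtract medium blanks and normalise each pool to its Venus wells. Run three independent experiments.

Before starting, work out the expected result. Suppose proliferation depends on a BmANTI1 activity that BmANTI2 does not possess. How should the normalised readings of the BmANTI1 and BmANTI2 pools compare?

If this assay misled me despite good controls, where would the fault lie? The immunoblot shows that a protein is made, but not that it reaches the inner mitochondrial membrane. Misdelivered BmANTI2 would fail to rescue and look functionally different.

How likely is that? These carriers use internal targeting signals and the TOM and TIM22 pathway, with no cleavable presequence for an N-terminal FLAG tag to mask. Rescue by identically tagged BmANTI1 would also show that the design works. The defect would have to be severe and specific to BmANTI2, which seems unlikely for a close paralogue. Mitochondrial FLAG staining would strengthen the interpretation, but under the stated supposition, even perfectly delivered BmANTI2 cannot rescue.

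Could the dsRNA silence the rescue construct too? It targets the 5' untranslated region, which the construct lacks, so only the endogenous transcript should be depleted.

I therefore expect the BmANTI1 pool to read clearly higher, near 1 relative to its Venus wells, or somewhat below if rescue is incomplete. The BmANTI2 pool should fall well below 1, at about the empty-vector level. The size of that fall will depend on how thoroughly the endogenous protein is depleted over seven days.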